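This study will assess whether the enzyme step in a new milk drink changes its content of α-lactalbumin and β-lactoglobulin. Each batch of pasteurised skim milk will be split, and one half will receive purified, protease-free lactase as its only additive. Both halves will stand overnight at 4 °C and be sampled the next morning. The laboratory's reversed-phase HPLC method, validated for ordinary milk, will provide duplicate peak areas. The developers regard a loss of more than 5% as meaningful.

Retention will be calculated directly from the HPLC data. That reading would be unsafe in milk treated with transglutaminase, where whey peaks can persist or enlarge as monomers are used up, probably through co-elution of cross-linked products. Such milk requires confirmation by another kind of separation, such as non-reducing SDS-PAGE. The only enzyme added here is lactase, which splits lactose and does not join proteins together. That source of interference is absent, so no electrophoresis is scheduled.

Both halves of each batch will be prepared identically and injected in the same sequence, with the usual blanks and calibration standards. Areas will be converted to concentrations, corrected for dilution, and averaged over the duplicates. For each protein, percentage retention will be 100 times the treated concentration divided by that of the paired control.

The batch will be the unit of replication, and we will report mean retention with its 95% confidence interval. If the lower limit exceeds 95% retention, we will conclude that the enzyme step causes no meaningful loss of that protein.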